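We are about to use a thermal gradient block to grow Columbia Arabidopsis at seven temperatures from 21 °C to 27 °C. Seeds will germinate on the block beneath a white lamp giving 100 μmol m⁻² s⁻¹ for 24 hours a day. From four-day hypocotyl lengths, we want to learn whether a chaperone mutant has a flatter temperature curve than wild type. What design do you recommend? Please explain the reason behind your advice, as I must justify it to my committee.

Expect wild type itself to look nearly flat under that lamp, gaining only about 20% from end to end. First grow it at the two extreme temperatures, at both 100 and 10 μmol m⁻² s⁻¹. Dimming should raise the gain to about 150%. Check the intermediate temperatures on your own block.

The main reason is well supported. The blue-light receptor CRY1 causes much of the suppression in young seedlings under continuous light, and removing it restores a large response at your intensity.

If the lamp cannot be dimmed, grow everything at 21 °C for four days before four days on the gradient. Warm-end seedlings should approach four times the cool-end length. This schedule works, but whether it acts through age or temperature history is unknown.

CRY1 is not a universal brake, either. In dim light or after a cool start, cry1 mutants show smaller percent responses than wild type. That rests on one allele, and could reflect a promoting role, a taller baseline or a growth ceiling.

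Unless the bright pilot responds strongly, run both genotypes at 10 and report lengths with percentages.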